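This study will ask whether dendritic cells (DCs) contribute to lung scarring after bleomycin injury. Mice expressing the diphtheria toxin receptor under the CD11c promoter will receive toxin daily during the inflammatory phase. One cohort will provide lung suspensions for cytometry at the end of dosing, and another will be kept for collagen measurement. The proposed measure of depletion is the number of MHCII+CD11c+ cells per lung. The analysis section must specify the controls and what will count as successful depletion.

Repeated CD11c-directed dosing will take place in an inflamed lung, where the MHCII+CD11c+ gate contains CD64+ inflammatory DCs as well as conventional ones. In Cd11c.DOG mice with fungal airway allergy, such dosing raises the CD64+ population enough to conceal the conventional losses. Neither total nor CD11b+ DC counts fall, although the toxin is active. Whether bleomycin injury behaves alike is not established, and the following steps will show whether it does in our animals.

**Controls.** Wild-type mice will receive identical bleomycin and toxin treatment and be harvested alongside the transgenic mice.

**Staining.** We will add XCR1, CD11b, Mgl2 and CD64 to MHCII and CD11c, together with macrophage and plasmacytoid DC markers. CD26 will help distinguish cDC2s from CD26-low inflammatory DCs.

**Gating.** After selecting live, single leukocytes, we will set macrophages aside using MerTK and Siglec-F. The remaining CD64+ DCs will be retained and counted separately from XCR1+ cDC1s and Mgl2+ cDC2s.

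**Reporting.** Each subset will appear as cells per lung and as a proportion, next to total DCs for both genotypes.

**Evidence of toxin activity.** We will look for loss of cDC1s, plasmacytoid DCs and alveolar macrophages. Surviving interstitial macrophages will not count as failure, since they persist under effective dosing in fungal allergy.

**Interpretation.** A lower Mgl2+ count will be described as a decline, because staining cannot show that every missing cell died. Any change in collagen will be attributed to the treatment as a whole, since it affects several populations.

**Acceptance.** Persistent cDC1s and alveolar macrophages will trigger a check of toxin, dosing and genotype. A joint fall in subsets and totals with no CD64+ gain will be accepted as depletion without masking. Conventional losses accompanied by a CD64+ gain will also be accepted, whatever the total, and we will proceed to the collagen analysis with both changes reported.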